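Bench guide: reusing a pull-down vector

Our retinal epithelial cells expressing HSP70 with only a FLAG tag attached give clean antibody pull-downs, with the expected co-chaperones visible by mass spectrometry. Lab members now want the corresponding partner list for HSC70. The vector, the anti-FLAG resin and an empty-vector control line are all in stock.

The usual shortcut is to copy the paralog's design, which can fail when it includes fused wild-type ubiquitin. HSC70 then loses nearly all its hits, probably through degradation, and needs K48R ubiquitin. This vector adds only FLAG, so the shortcut is sound.

1. Insert HSC70 into the unchanged backbone, because matching tags keep the baits comparable.
2. Blot for FLAG, since expression affects recovery.
3. Run replicate pull-downs beside empty-vector controls and score enrichment normally, which separates partners from proteins that stick to the resin.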